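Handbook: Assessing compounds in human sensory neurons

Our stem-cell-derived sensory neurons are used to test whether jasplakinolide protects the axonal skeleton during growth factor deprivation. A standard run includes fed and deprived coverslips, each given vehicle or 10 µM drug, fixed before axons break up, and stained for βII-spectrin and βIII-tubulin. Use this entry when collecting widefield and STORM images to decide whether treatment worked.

1. Pick distal axons using tubulin alone, because picking by spectrin hides gaps and healthy proximal regions may band weakly.
2. Divide spectrin-positive length by total axon length, because this dose can empty some stretches while keeping most ordered.
3. Score order separately as the autocorrelation peak near 190 nm minus the trough near 95 nm, because deprivation can disorder spectrin without removing it.
4. Report both values against fed controls, with and without drug, because these expectations rest on limited mouse evidence and human cells may differ.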